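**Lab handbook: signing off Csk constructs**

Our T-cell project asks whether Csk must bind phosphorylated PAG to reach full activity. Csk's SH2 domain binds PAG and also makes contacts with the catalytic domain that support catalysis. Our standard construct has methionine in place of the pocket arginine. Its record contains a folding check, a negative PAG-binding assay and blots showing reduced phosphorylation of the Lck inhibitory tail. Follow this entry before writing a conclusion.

1. Purify ¹⁵N-labelled parental and mutant SH2 domains into one buffer batch, because mismatched conditions move NMR peaks.
2. Collect ¹H-¹⁵N HSQC spectra without PAG, matching temperature and concentration. This exposes local effects of the mutation that folding checks overlook.
3. Trace displaced or absent peaks onto active Csk, because disturbed catalytic-domain contacts could also explain the blots.
4. Accept the construct as binding-selective if changes stay within the pocket. If they reach those contacts, record only that an intact pocket is needed, since either defect could be responsible.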